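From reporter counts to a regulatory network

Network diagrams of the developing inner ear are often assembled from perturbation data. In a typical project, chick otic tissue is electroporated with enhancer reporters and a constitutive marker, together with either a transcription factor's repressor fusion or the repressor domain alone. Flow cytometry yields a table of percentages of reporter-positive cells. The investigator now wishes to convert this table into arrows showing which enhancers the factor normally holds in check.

Before drawing any arrow, measure an active enhancer from an unrelated otic cell type, outside the factor's specific control, under both effectors in the same backbone. The fusion may lift unrelated reporters severalfold, which an enhancerless vector can miss, so significance alone would fill the network with false links. Calculate each reporter's fold change, F, as fusion over repressor alone. Draw an inhibitory arrow only where the rise is significant and F(candidate) / F(unrelated enhancer) clearly exceeds 1 in two independent experiments. Even these links may be indirect, and weak real ones may remain hidden.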